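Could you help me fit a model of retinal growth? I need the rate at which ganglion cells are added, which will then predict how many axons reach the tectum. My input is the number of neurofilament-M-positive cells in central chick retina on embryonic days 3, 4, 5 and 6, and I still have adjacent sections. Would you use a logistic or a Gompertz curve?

Replace the input before choosing a curve. Precursors of all retinal neurons pass through a phase of neurofilament-M and RA4 labeling, so your model would assign tectal axons to cells that never send any. Filtering by migratory shape or vitreal location still admits amacrine and horizontal precursors.

Stain the adjacent sections for Islet1 and Prox1, and count cells expressing only Islet1. For day 6, also remove choline acetyltransferase-positive cells, since cholinergic amacrine cells would otherwise inflate your final point. Then fit both curves to these revised estimates.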